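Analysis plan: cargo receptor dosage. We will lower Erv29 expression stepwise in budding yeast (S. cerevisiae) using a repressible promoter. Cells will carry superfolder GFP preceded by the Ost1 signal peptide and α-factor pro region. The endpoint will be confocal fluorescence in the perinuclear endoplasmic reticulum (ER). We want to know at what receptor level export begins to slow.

ER fluorescence builds as cargo arrives and declines as it departs. Including the pro region would be a drawback if we wanted maximal GFP in this yeast's medium, but our endpoint requires it, since Erv29 binds that segment.

We will subtract background, normalise perinuclear intensity to unrepressed cells, and plot culture means against Erv29 abundance. Because leader performance varies between laboratories, we will verify that erv29Δ cells retain our reporter. The dosage series will use the construct as designed.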